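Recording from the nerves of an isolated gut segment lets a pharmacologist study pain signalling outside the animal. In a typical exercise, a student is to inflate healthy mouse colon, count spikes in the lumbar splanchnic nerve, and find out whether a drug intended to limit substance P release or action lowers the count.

Vigorous firing does not show that a drug's target is engaged. In this preparation, a 100-second rise to 80 mmHg gives a strong response that is not detectably lessened by aprepitant, which blocks substance P receptors, or cromolyn, a release inhibitor. With gradual inflation to 120 mmHg, either shrinks the area under the pressure-response curve by roughly a third. The standard choice for such drugs is therefore inflation at 1 mL/h to 120 mmHg, alongside separate vehicle and 10 µM aprepitant groups. Never discard a candidate on short inflations alone.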